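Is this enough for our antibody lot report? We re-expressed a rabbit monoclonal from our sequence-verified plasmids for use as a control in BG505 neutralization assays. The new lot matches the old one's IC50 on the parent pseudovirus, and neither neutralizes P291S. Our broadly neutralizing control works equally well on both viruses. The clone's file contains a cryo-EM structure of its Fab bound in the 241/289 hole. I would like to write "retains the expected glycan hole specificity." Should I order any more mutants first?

Go ahead and sign off the lot with that wording, without ordering more mutants.

Extra mapping matters when P291S escape is being used to discover an unknown epitope. That substitution stops antibodies against neighboring C3/V4 as well as those against the hole. For an uncharacterized clone or a polyclonal serum, you would therefore need separate 241, 289 and 465 knock-ins together with C3/V4 mutants before naming a site.

Your clone already has a structure placing its Fab in the hole, and you made it from verified plasmids. There is no second specificity in the tube to account for the escape. You are simply asking whether a known reagent still behaves as it should, and the parent and P291S pair answers that. The unchanged broadly neutralizing control also argues against a generally resistant mutant stock.

Record both lots' parent IC50 values and calculate relative activity as 100 × parent IC50 / mutant IC50. Since the mutant never reached half-maximal inhibition, enter your highest tested concentration as the denominator and report the result as an upper bound. Cite the structure as the basis for the epitope.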